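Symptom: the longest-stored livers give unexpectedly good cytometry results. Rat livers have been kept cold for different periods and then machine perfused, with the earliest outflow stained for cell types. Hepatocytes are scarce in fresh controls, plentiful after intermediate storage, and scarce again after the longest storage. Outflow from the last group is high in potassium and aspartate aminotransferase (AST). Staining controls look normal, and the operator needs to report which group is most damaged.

High AST and potassium alongside few hepatocytes in the earliest outflow point toward severe injury. The worst livers yield intact hepatocytes later in perfusion, so an early sample can make them resemble healthy organs. Their cells may rupture during storage or need sustained flow to detach, but the mechanism is unsettled.

To correct the ranking, change the fraction you sample.

1. Divert the first 100 ml, and recirculate about 400 ml for three hours under the same pressure limits for every liver.
2. Mix and collect that perfusate before any fresh flush.
3. Pellet at 200 g and stain within an hour.
4. Express ASGR1-positive, CD45-negative, SE1-negative cells as a percentage of whole nucleated cells, and report absolute numbers too.

Expect the percentage now to increase with injury. Because the evidence is sparse, verify that it rises with AST and falls with oxygen uptake on your rig. If only early outflow was analyzed, rely on the biochemical results for those runs and withhold the cell-based ranking. Recounting the same fraction will not fix it.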